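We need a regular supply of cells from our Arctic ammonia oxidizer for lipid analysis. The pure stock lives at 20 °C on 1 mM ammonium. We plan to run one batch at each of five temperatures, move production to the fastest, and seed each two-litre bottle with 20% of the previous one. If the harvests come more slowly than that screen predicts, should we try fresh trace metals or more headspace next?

Before changing either, consider that you would be choosing a permanent condition from a brief exposure. Cells raised in comfort can perform well for a few divisions under stress that their descendants can't withstand, probably because damage takes generations to build up.

A 20% inoculum allows only about 2.3 doublings, so your screen may favour a temperature that is too warm. Each production bottle would then inherit cells with a longer history of overheating. Harvests would slip, and you could spend months adjusting a perfectly good medium.

A cold-adapted ammonia oxidizer can start fastest at a temperature it cannot sustain, and may still be slowing after its second passage. That is known from just one strain, so test yours instead of subtracting a few degrees. Return to the 20 °C stock and start triplicates at the screen's winner, at neighbours 2–3 °C away, and at 20 °C. Take them through at least three passages, always transferring 20% at the same nitrite level, say 650 µM. Drop any temperature where rate or final nitrite keeps falling against the control, and produce your cells at the fastest that remains. A full curve including the cold end would take a year or more, but your supply problem needs only these warmer lines.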